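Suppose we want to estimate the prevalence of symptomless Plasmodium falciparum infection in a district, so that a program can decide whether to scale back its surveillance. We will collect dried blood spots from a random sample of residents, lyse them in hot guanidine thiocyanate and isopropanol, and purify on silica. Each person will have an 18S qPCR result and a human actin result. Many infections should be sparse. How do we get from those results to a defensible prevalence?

Let p be the true prevalence and s the probability that an infected person's spot tests positive. With no false positives, the expected positive fraction is

q = p × s.

Thus q approximates p only when s is near one. Dropping samples with failed actin is usually meant to secure this, but that assumes good human DNA recovery implies good parasite DNA recovery.

Overnight lysis at 65 °C in this buffer breaks the assumption. Near 2,000 parasites/mL, it leaves 18S undetectable while improving actin. Those samples stay in the denominator and disappear from the numerator. This is known for one cultured strain in laboratory-made spots. It has not been established in field samples, but it is a loss to guard against here.

If a fraction f of otherwise detectable infections is lost, then

q = p × s × (1 − f),

where s now refers to short lysis. Actin cannot supply f, and sampling more people only narrows the interval around the wrong value. As f approaches one, the correction becomes impossible. The loss must therefore be prevented at extraction, which leads to these steps.

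1. Prepare 3 M guanidine thiocyanate with 16.7% isopropanol by volume. Measure carefully, as 10% alcohol also depresses parasite signal with little warning from actin.
2. Lyse for one hour at 65 °C. Use two hours if you will amplify the roughly 2 kb kelch13 target.
3. Purify immediately, leaving spots dry whenever the work cannot be completed that day.
4. Process a low-density positive spot and a blank in every batch. Repeat batches with failed controls and negatives with failed actin.
5. Replace any overnight negatives by extracting spare spots. Clear overnight positives with clean blanks still count.
6. Divide positives by all valid results and calculate a binomial confidence interval.

Report this as qPCR-detectable prevalence, since some infections will lie below any assay's limit, and base the surveillance decision on that figure.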